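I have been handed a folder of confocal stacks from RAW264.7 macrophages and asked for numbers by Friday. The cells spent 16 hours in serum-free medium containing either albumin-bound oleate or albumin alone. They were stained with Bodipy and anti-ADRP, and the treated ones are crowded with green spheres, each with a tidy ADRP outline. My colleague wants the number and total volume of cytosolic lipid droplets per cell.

Before I segment anything, can I take those outlines at face value? I remember that in macrophages fed LDL enriched with cholesteryl hemisuccinate, ADRP can form convincing rings around lipid that appears trapped in endolysosomes. There I would need to test each ringed structure for LAMP-2 before calling it a droplet. Labs' results on that are mixed, so anyone using that loading should check it in their own cells.

That problem depends on lipid arriving in lysosomes that cannot process it. These cells received only oleate on albumin, with no lipoprotein or hemiester. The fatty acid is esterified at the endoplasmic reticulum and packaged into droplets without needing lysosomal hydrolysis. ADRP is a suitable marker here, and the two channels I have are enough.

I will set thresholds using the albumin controls and keep them fixed. Then I will segment Bodipy objects in three dimensions, split touching spheres, and keep those with ADRP rims. My colleague will get droplet counts and summed volumes per cell, summarized by independent culture.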